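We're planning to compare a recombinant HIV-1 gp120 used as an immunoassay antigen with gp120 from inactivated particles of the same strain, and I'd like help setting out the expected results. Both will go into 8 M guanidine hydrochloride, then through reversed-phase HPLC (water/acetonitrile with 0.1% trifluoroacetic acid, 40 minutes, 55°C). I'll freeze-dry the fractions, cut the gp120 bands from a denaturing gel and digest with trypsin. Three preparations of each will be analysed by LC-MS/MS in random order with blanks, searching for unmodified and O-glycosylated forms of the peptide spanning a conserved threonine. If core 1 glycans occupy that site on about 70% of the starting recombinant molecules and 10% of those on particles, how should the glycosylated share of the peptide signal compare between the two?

Let's walk the sugar through everything it touches. Guanidine unfolds gp120 without breaking glycosidic bonds. Then we have 0.1% trifluoroacetic acid, around pH 2, for 40 minutes at 55°C. Could that bare the threonine? It may remove some terminal sialic acid, but the GalNAc linkage needs far harsher acid, and a desialylated core 1 still counts as glycosylated if we search for both forms. To erase the contrast, we would need to strip about six in seven recombinant glycans while sparing those from particles. Selective column loss is similarly implausible, since one small sugar chain barely changes such a heavily glycosylated protein.

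Freeze-drying is benign, and ordinary gel and digestion conditions are too mildly alkaline for much beta-elimination. Trypsin could be hindered by a glycan near its cleavage site, moving some signal into a longer peptide, so we include missed cleavages in the totals.

Finally, electrospray often detects glycopeptides less efficiently than bare peptides, and the source can knock off some sugar. Suppose, as a rough illustration, that the glycosylated form responds only a third as well. Our 70% becomes about 44%, and our 10% becomes about 4%. That distorts the percentages but preserves a wide separation, because the same peptide faces similar biases in both samples.

We should therefore expect a much larger glycosylated share for recombinant gp120, with the particle peptide predominantly unmodified. Equal responses would give about 70% versus 10%, and both may read lower. We should sum the sialylated and unsialylated forms and report signal shares, reserving absolute occupancy for calibrated measurements.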